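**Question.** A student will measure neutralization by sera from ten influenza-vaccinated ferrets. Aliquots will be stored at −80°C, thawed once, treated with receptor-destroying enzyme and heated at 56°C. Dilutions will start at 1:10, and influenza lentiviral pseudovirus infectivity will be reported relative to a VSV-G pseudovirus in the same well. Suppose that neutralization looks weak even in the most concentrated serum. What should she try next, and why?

**Model answer.** Antibody decay comes to mind first, but is unlikely in deep-frozen aliquots thawed only once.

The reported quantity is a quotient, and the sample can act on both its terms. A shrinking divisor raises such a result regardless of the numerator. Urine chemists see this when they correct for overall urine concentration: after a long drink, a signal that stayed constant seems to surge.

If concentrated serum shrinks the VSV-G signal, the target will seem to survive better than it does, and responding animals may be scored as failures. Ferret sera can in fact inhibit VSV-G nonspecifically, with enzyme and heat offering no guarantee against it. This rests on limited observation and has no established explanation.

She should therefore plot each virus separately as a percentage of its background-corrected no-serum signal. If VSV-G drops in concentrated serum and recovers with dilution, she should stop dividing by it, use the no-serum wells instead, and assess specificity with paired pre-immune sera. For further runs she should try the RdPro envelope, first verifying with several immune and pre-immune sera that it holds near 100% from 1:10 onward.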